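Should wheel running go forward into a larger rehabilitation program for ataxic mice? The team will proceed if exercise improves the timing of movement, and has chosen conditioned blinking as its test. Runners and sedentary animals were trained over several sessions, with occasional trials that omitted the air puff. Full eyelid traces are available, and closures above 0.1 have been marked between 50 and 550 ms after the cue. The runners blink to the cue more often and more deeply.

Begin with how a trial gets marked. Either the mouse makes a learned blink, or a small unrelated movement crosses 0.1. Call the unrelated share f, its mean latency R, and the learned mean L. The recorded average is

`(1 − f)L + fR = L + f(R − L)`.

Evenly scattered movements put R at the window's midpoint, 300 ms. Suppose f were one quarter. A true onset of 140 ms would read as 180 ms, and a true peak of 260 ms as 270 ms. A 40 ms standard deviation around that peak would roughly double.

Stronger learning lowers f. Exercise could therefore appear to improve timing without changing L at all. We cannot label each event's origin, but unrelated movements tend to be small, so amplitude can stand in for that label. The procedure follows from this.

1. Extract onset, peak time and amplitude from marked puff-free trials with stable baselines.

2. Plot amplitude against latency in each group. Learned blinks should peak near the expected puff, while small events spread across the window. Use the first session as a reference, and estimate false detections from cue-free periods.

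3. Base the decision on `latency ~ exercise + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, fitted to onset and peak in turn. This is the essential step. Avoid centering amplitude within animals or groups, which would preserve the imbalance. Use a spline for curvature, and distrust the fit if the groups share few amplitudes.

4. Refit without amplitude, then with a threshold above the scattered events, set without seeing group labels.

5. Calculate each mouse's standard deviation divided by its mean latency at both thresholds, since correcting means leaves the excess spread.

6. Present frequency, size, and adjusted and unadjusted timing with confidence intervals.

An advantage that survives among large blinks of matching size supports proceeding. One that fades may reflect stronger learning alone, although a true joint improvement in size and timing could also fade.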